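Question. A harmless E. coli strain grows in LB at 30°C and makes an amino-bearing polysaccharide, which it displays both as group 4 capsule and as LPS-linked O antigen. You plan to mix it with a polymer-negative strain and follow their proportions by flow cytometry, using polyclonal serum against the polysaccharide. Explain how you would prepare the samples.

Model answer. The choice is whether to spare a surface target from chemical treatment. Doing so by reflex can sacrifice signal when the target would tolerate the treatment and is poorly retained without it. Deep-rough cells with an amino-bearing capsule are an example. They can stain dimly and unreliably unless given dilute formalin first, which preserves polyclonal binding and probably cross-links the loose polymer.

This strain, however, also attaches the polysaccharide covalently to LPS, and such cells stain well alive. The signal will not distinguish capsule from LPS, but counting the two strains does not require that.

I would therefore stain live. I would incubate with titrated antiserum for an hour at 4°C, wash in PBS with 1% BSA, and add fluorescent secondary for an hour on ice. After washing again, I would count positive and negative cells.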